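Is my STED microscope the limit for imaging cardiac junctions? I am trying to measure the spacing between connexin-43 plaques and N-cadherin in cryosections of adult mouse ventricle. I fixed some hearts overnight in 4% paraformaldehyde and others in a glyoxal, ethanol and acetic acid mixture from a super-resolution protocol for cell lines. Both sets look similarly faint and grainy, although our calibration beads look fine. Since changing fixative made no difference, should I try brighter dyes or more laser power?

Change the fixative once more before touching the optics. Your tie probably means that both preparations stain poorly. Long paraformaldehyde (PFA) fixation masks epitopes, while acetic acid can cancel the advantage glyoxal would otherwise give in heart. Extra laser power cannot recover antibody that never bound.

Make 3% glyoxal in PBS alone. Stock volume equals final volume × 3 ÷ stock percentage, so 40 mL takes 3 mL of 40% stock and 37 mL PBS. Note the pH. Deliver PBS and then fixative through the left ventricle, and postfix overnight at 4°C. Wash, give one night each in 15% and 30% sucrose, freeze and cut. Before blocking, permeabilize for an hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS.

Expect N-cadherin contrast to improve severalfold. The connexin-43 gain is less certain, and the supporting data are sparse, so run 15-minute and overnight PFA controls and compare peak-to-valley ratios on line scans. Connexin-43 should sit beside N-cadherin without overlapping it completely. Only put an additive back if it earns its place when tested alone.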